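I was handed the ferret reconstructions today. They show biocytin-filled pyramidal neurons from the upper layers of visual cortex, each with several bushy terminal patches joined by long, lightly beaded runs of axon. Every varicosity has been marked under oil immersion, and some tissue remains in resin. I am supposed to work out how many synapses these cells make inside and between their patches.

Can I trust a bead to be a synapse? In cat V1 superficial pyramids, that holds within clusters, but roughly half the beads between them contain mitochondria and lack vesicles. I therefore need two tallies, each multiplied by its own synaptic fraction. The cat values, about 1 for patches and 0.55 for runs, are only placeholders for ferret and biocytin. I will pick beads of all counted sizes from both compartments in several cells and follow them by serial electron microscopy. Each fraction will be those with vesicles and a postsynaptic density divided by all those examined.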